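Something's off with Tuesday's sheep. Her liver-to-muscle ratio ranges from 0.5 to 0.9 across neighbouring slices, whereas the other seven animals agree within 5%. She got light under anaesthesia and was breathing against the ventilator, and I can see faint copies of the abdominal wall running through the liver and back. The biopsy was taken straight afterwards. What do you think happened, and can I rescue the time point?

Those copies are respiratory ghosts. Her breathing spread body wall signal along the phase-encoding direction, corrupting liver and muscle differently in each slice. The biopsy is unaffected, and the imaging may be recoverable.

1. Window the images hard to reveal the ghosts, and draw regions only in clear liver and muscle, choosing before you see the ratios.
2. If about three slices agree near your usual 5%, average them, flag the result, and analyse with and without her. Averaging contaminated slices won't reliably remove the bias.
3. Otherwise, rescan promptly if the liver should have changed little, avoiding the biopsy track. Failing that, record the MRI as missing.

Next time, confirm anaesthetic depth, use gating or a brief ventilator pause, and check the images before the biopsy.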